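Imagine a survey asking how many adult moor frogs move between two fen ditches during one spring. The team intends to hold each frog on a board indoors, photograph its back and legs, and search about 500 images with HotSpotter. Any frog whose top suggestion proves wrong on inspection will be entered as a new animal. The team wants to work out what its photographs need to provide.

A quick tally would undercount movers whenever a traveller's earlier picture ranked second or lower. The remedy follows from what goes into a picture.

Markings carry identity, while posture, background and lighting add irrelevant detail. Bending a leg changes how its markings appear, so gently draw the ankles back into one pose. Background pattern says nothing about the frog, so make the board plain.

That leaves lighting. On dry agile frogs, HotSpotter matches the shadows of uneven skin even in shade. On submerged ones it does not, and my bet is that this is why adults held underwater nearly always rank first in indoor pictures from one season. I suspect moor frogs will benefit too.

To find out, photograph the same individuals held dry and held briefly in clean, shallow water at capture and verified recapture, keeping pose, shade and background constant. Search about 500 images for each method and compute 100 × true matches below first place / true pairs queried. Staff the survey for underwater holding if that figure is clearly lower, and otherwise keep the plain board and fixed pose.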